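## A transporter knockout can still use the sugar

Deleting genes for a sugar's dedicated transporter does not guarantee that bacteria stop using it. In E. coli PBIO729, a mutant lacking the transporter genes sorAM still grows on 1% L-sorbose as its sole carbon source and keeps its growth benefit in sorbose broth. Deleting the reductase gene sorE abolishes both, while sparing growth on glucose and in LB.

Be alert whenever a phosphotransferase system (PTS) knockout serves as your "cannot use this sugar" control. A mutant that still feeds on the sugar can make a valuable pathway look unimportant.

The likely explanation is that other PTSs import sorbose. Alternatively, uptake might depend on the remaining transporter subunits, SorF and SorB, working with another system's membrane components.

## Delete sorE and account for sorbose sensitivity

To stop sorbose use with one deletion, remove sorE rather than sorAM.

This block has a cost. The sorE mutant grows worse in broth with 1% sorbose than without it, possibly because phosphorylated sugar accumulates. A disadvantage in sorbose therefore cannot be credited to lost nutrition alone, even if it disappears in a sugar-free control.

## Check for residual use and inhibition

Grow parent and mutant in minimal medium with the sugar at your working concentration, alongside glucose and no-carbon controls, allowing about 72 hours for slow growth. In broth, a workable measure is the area under the growth curve with the sugar divided by the area without it. A ratio clearly above one points to continued use, and one clearly below shows inhibition.

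If the sugar inhibits your mutant, first try a lower concentration, though there may be none that benefits the parent without harming the mutant. If inhibition persists, report the effect as lost nutrition and sugar sensitivity combined.

## Choosing a target for other strains and sugars

The contrast between the deletions holds in both minimal and complex medium, in this strain at 1% sorbose. It may differ with other strains, species, PTS sugars or lower concentrations, so run the check before trusting a transporter mutant there.

Keep a transporter mutant that shows no use of the sugar under your conditions. Otherwise, first try an in-frame deletion of the earliest pathway-specific enzyme with no likely substitute, repeat the check, and confirm by complementation.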